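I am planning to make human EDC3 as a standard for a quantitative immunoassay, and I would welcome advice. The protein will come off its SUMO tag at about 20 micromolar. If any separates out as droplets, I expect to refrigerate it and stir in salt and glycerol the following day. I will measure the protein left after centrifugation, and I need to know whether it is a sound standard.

Try your rescue on a small sample while the droplets are fresh, and add arginine to the comparison. Purified yeast Edc3 forms condensates that dissolve in arginine, more easily after one hour than after 24. They withstand salt and glycerol, though perhaps not at every concentration. Whether the human protein behaves this way at your concentration is an open question, and even among yeast proteins the response varies, since Dhh1 yields to all three additives.

If droplets form, treat portions at one hour and at 24 hours with plain buffer, NaCl, glycerol or increasing arginine. Keep the pH and final protein concentration identical. Image each portion, centrifuge it, and quantify the supernatant on a gel. Then check antibody recognition and a function such as partner binding, because losing the droplets does not prove that the protein is intact. Never-condensed EDC3 in each additive will show whether the additive itself lowers the signal.

If salt or glycerol passes these checks, stay with it. If only arginine passes, adopt its lowest working concentration and add it promptly.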